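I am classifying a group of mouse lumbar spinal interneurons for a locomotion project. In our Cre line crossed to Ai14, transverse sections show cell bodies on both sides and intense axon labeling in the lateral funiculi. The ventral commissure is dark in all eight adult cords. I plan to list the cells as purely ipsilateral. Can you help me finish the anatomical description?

Calling them purely ipsilateral now could erase a real crossed pathway. Bright funiculi show that Ai14 reveals bundled axons, but thin, dispersed ones could be invisible in every cord. Moreover, a red branch on the right might come from either side.

Inject one side of the cord with a strong Cre-dependent AAV expressing membrane-targeted GFP, then wait three to four weeks. Sample several lumbar levels across animals, and include the largest injections that stay unilateral, because small ones can miss a sparse projection. Exclude cords with green somata across the midline or outside the intended laminae, and confirm that infected cells contain tdTomato.

Next, inspect consecutive sections of the opposite gray matter, starting at the injected level, as well as the commissure. You may find arbors without finding their crossing. Judge each negative against its injection size.

Support for this approach comes from one cortical line, so your cells may indeed stay ipsilateral. Until you have checked, write: "No commissural axons were detected with the reporter, which does not exclude a crossed projection."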